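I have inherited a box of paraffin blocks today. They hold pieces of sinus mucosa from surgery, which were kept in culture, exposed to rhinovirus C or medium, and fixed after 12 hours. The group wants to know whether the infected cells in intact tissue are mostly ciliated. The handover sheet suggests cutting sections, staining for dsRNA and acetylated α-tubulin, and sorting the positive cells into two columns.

What worries me is that my sorting label could be changed by the infection. In airway cultures, ciliated cells can lose their apical tubulin by this time while keeping FOXJ1. I would be putting damaged ciliated cells in the wrong column.

So I need FOXJ1 in the panel, thresholded on each patient's medium-only tissue. I also need sections thick enough to follow dsRNA to its own nucleus, imaged at steps of 1 µm or less. Anything untraceable gets listed separately.

A FOXJ1-positive nucleus will mean ciliated, however bare the surface looks. Neither FOXJ1 nor a tuft will mean non-ciliated, and a definite tuft alone will count as ciliated with a flag. I will log tubulin as apical, dispersed or absent, then calculate the ciliated share of scorable infected cells per patient, both this way and by tufts.

I cannot assume this carries over to tissue, since even the culture results are sparse and differ among labs. I will check whether tuftless FOXJ1-positive cells are enriched among infected cells relative to neighbors and controls, and whether tufted infected cells retain FOXJ1.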